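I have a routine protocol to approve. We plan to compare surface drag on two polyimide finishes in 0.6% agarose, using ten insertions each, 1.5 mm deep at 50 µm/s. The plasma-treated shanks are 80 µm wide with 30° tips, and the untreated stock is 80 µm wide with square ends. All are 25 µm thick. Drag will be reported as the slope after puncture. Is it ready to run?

The protocol assigns the whole rise in force to the sides of an object, although the groups also differ at the front. An advancing edge that fails to split material cleanly piles up load ahead of itself. That load grows with distance, just as drag does.

Here the square ends all belong to the untreated group. Its slope will probably be inflated, and I could credit plasma treatment with a large benefit even if it did nothing.

A thin 30° tip tends to open a straight crack, with almost no force increase over this depth. A square end can drive conical cracks and compress the agarose, raising the slope by a factor of tens. I can't dismiss a real surface effect either, since lubrication can lower peak force severalfold. And because sharp probes behave differently in different labs, I need to verify the mode here.

So it isn't ready. I'll ask for both finishes on the same 30° design and add withdrawal recordings, where a substantial pull would indicate friction or adhesion. We'll film both groups with DiI at 2 mg/mL in ethanol, in case the finish itself changes the crack. I'll attribute a slope difference to drag only if the cracks match and the withdrawal forces support it.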